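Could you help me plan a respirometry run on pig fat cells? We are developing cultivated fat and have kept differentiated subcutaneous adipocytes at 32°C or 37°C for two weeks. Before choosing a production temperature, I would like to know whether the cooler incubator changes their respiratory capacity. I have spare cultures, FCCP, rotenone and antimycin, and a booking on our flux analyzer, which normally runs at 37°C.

Book a second run at 32°C, and include both cultures in each run. In mouse adipocytes adapted to 31°C, a 37°C assay can conceal a raised maximum while leaving the basal increase visible. Your usual run could likewise suggest that cooling merely uses up reserve. The evidence comes from one laboratory, so treat this as something to test in pig cells at 32°C.

1. Equilibrate each plate without CO2 for about 90 minutes at its assay temperature.
2. Titrate FCCP in all four conditions, starting at 1 µM.
3. Record initial, peak FCCP and rotenone/antimycin rates. Subtract the last from the other two, well by well, to get basal and maximal respiration.
4. Normalize to DNA, since cell numbers drift over two weeks.
5. Compare cultures within each run, and test the interaction between culture and assay temperature for each parameter.

The deciding comparison is the maximum at 32°C. If the cooler cultures lead there but tie at 37°C, the warm assay is masking a gain. Corroborate it with respiratory complex subunit levels before choosing your production temperature.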